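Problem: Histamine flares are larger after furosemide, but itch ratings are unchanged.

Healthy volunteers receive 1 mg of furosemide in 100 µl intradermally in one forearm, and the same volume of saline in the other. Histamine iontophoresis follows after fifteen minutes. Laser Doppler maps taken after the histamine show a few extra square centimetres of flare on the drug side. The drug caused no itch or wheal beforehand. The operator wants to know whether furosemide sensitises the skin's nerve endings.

Reporting sensitisation now would credit the histamine response with an area that furosemide can produce unaided. Expect about 3 cm² of flare from saline and an additional 3–4 cm² from this dose, even when volunteers notice nothing. The evidence is limited and laboratories differ, so confirm this locally.

To fix the design, add furosemide-only and saline-only sites on opposite arms, ideally testing 0.1 mg as well. Image about 25 cm² before injection, each minute for ten minutes, and again at the delays used for the histamine scans. Threshold each site at its pre-injection mean plus two standard deviations, and convert the contiguous pixels above it to area.

For each person, work out the furosemide-minus-saline difference with histamine, then subtract the same difference without histamine. If little remains, sensitisation has not been shown. Treat any remainder carefully, since overlapping flares are not necessarily additive.

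Do not attribute the extra flare to NKCC1 blockade on this basis either. Injectable furosemide is alkaline, and testing that explanation requires a pH-matched vehicle.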